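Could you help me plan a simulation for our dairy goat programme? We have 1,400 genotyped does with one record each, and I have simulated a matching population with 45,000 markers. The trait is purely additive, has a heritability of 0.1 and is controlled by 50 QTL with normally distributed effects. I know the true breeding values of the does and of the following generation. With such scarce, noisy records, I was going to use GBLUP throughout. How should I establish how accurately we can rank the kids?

Add a tuned random forest, because it may well beat GBLUP here. A handful of your 50 loci will carry much of the genetic variance. Trees can concentrate on markers near them, whereas GBLUP gives every marker the same prior variance. Your small herd and low heritability favour this advantage, although you should expect a modest margin.

1. Simulate nested sets of 50, 100 and 5,000 QTL. This matters most, because forest accuracy falls as loci are added while GBLUP's hardly changes.
2. Cross these with heritabilities of 0.1 and 0.5 and with your present and a larger reference size.
3. Tune on a separate replicate, then fit both models to the same 20 replicates.
4. Correlate the kids' predictions with their true breeding values. Report the mean paired difference from GBLUP and its standard error for each scenario.
5. Regress true on predicted values, expecting a slope above one for the forest's compressed predictions.

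The advantage may vanish by 100 QTL. That boundary rests on limited simulation evidence, so check it with your own panel and linkage disequilibrium.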